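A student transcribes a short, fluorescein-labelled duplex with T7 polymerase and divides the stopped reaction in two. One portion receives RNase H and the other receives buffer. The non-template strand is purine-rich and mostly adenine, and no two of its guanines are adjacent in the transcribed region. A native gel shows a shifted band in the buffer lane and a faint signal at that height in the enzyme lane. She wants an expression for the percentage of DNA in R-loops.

Most people would subtract the digested lane's shifted fraction from the control's, and here that is right.

Each duplex carries one dye, so fluorescence counts DNA molecules. Let R be the fraction in R-loops and B the fraction running at that height for other reasons. The control's shifted signal divided by its lane total is U = R + B. If a proportion s of the R-loops survives the enzyme, the treated lane gives D = sR + B. Hence U − D = R(1 − s), and subtraction works whenever s is near zero.

That condition can fail when the displaced strand folds into a stable G-quadruplex, particularly with short loops and mild digestion, although laboratories differ on this. One then counts the R-loop bands in the undigested lane, identifying them with nucleotide analogues and a quadruplex-only marker.

Such folding needs runs of guanines, and this displaced strand has none. The student can therefore make the routine check that longer digestion lowers D no further, set s to zero, and report:

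R-loop % = 100 × (U − D).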